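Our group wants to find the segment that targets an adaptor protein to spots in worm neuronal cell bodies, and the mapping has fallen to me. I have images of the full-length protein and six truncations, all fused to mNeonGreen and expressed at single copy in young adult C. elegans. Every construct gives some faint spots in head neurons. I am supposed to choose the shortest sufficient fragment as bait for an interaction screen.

Even with nothing attached, mNeonGreen can collect into mostly immobile foci in C. elegans neuronal cell bodies, regardless of its monomeric behaviour in vitro. Single-copy expression makes them weaker without abolishing them. All seven constructs share that tag, so my shortest "sufficient" fragment might have no targeting activity whatever. Flipping the tag or lowering expression further could leave me equally misled.

The construct I am missing is the complete deletion, mNeonGreen by itself. I will match its promoter, level, neurons and age to the series, then compare how large and frequent the spots are in unsaturated stacks. Alongside it, I will remake the full-length protein with A206K-bearing mEYFP, which is diffuse on its own, at similar expression.

I will accept the localisation if it persists with mEYFP, is absent from the tag-only line and agrees with a compartment marker. Then I can repeat the truncations in mEYFP and choose the bait. If only mNeonGreen gives spots, I may have nothing to map. The evidence behind this worry is slim and concerns unfused tags, so I will let these lines decide.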